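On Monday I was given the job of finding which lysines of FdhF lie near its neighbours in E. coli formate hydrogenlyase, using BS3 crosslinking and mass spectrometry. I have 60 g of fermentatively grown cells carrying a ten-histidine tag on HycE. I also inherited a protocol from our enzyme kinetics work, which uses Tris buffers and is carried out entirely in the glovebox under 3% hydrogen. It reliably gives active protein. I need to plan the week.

The inherited protocol protects cofactors, but what I need is an attached subunit. Under hydrogen the complex stays active while losing almost all its FdhF, which would leave me nothing to crosslink. I will therefore work in air from lysis until the reaction is quenched.

Tris would consume BS3, so I will lyse 15 g in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT, and check that FdhF survives that substitution. After clearing at 4,000g for 15 minutes, I will pellet membranes at 100,000g for an hour and extract for an hour in 0.5% LMNG, using 0.005% thereafter. Nickel loading and washing need 50 mM imidazole, and elution should come at about 70–300 mM. From imidazole-free gel filtration I want the earlier main species, which keeps HycC and HycD.

I must see the 80 kDa band co-elute, identify it by mass spectrometry and measure its yield before thawing more cells. Occupancy will be partial. Since air damages the [NiFe] site, I will report my links as those of air-exposed protein.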